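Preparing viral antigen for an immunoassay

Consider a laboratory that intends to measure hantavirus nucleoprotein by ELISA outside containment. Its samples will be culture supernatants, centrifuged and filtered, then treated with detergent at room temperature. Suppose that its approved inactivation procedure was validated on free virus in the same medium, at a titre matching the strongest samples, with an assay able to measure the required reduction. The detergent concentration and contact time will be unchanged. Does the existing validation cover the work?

An inactivation test supports the kind of sample on which it was performed. Difficulty arises when a result for free virus is used to certify infected cells. Unheated 1% SDS, 1% Triton X-100 and 8 M urea can each pass against free hantavirus and still leave infected monolayers infectious, for reasons that remain unknown. Cell lysates therefore need a validation of their own.

In this example, centrifugation and filtration remove the cells before any detergent is added. The material being treated is free virus, just as it was during validation. The other requirements are also met, because the medium and titre match and the assay can measure the reduction that is required. A further test on infected monolayers would describe a sample that this laboratory does not intend to release.

The existing validation is the right one. The laboratory should clarify and filter the supernatants, apply the detergent at the validated concentration and temperature for the full contact time, and transfer the samples for ELISA under its approved procedure.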